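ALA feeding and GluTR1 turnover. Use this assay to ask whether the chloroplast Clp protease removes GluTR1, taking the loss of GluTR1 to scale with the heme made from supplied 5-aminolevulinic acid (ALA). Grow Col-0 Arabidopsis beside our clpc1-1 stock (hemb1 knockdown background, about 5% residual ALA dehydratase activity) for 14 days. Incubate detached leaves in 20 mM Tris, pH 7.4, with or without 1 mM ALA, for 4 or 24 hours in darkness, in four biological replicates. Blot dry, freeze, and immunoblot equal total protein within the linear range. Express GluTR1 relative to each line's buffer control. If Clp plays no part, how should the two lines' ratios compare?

The comparison assumes that both lines make similar amounts of heme from the supplied ALA. However, ALA dehydratase catalyses the first step in using ALA, and the clpc1-1 stock retains only about 5% of that activity. Spare capacity might cover ordinary growth, when ALA synthesis limits the pathway, but feeding 1 mM ALA bypasses that limit. A roughly twentyfold enzyme deficit should then restrict heme production, although not necessarily in proportion, and the gap may narrow by 24 hours. Normalising to buffer corrects for starting GluTR1 abundance but cannot correct for a weaker stimulus.

To isolate Clp, compare this stock with the hemb1 knockdown carrying normal CLPC1, checking that feeding raises heme similarly in both. Better still, cross out the knockdown and compare clpc1-1 alone with Col-0.

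As written, even if Clp plays no part, the clpc1-1 stock should show a higher ratio, closer to 1, while the Col-0 ratio falls. This would mimic the stabilisation expected from losing the protease.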